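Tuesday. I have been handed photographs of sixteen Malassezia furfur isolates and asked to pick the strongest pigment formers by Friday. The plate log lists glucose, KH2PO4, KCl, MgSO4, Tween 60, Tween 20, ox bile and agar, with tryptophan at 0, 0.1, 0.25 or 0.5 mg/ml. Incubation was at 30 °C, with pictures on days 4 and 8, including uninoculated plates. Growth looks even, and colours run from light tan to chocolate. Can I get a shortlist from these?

My first question is whether the plates gave each isolate a fair chance to colour. I would doubt that on plain Tween 80 agar, where capable strains can stay pale at these doses. Pigmentation depends on carbon and inorganic sulfur as well as on which nitrogen source is available.

The log settles it. Glucose supplies separate carbon, MgSO4 supplies sulfate, and no peptone or ammonium competes with the tryptophan. This is already a suitable screening base, so I can read the photographs in the ordinary way without pouring anything new.

First I will use the uninoculated plates to see how much colour belongs to the bile and other ingredients. Then I will compare each isolate with its own tryptophan-free plate, scoring both the colony and the agar around it, because some pigment stays in the cells and some diffuses out.

Next I will choose one dose and day at which the darkest isolates can still be told apart. If they are all chocolate at 0.5 mg/ml on day 8, I will try a lower dose or day 4. I will rank all sixteen under that single condition and check that the leaders darken as the dose rises. The top few will be Friday's shortlist.

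The usual follow-up comes afterwards. I will grow those few in liquid medium for a week and divide the blank-corrected OD400 of their cell-free supernatants by culture OD600, so that extra biomass does not pass for extra production. If anyone needs particular indoles, LC-MS of cultures with and without tryptophan will confirm them.

I was asked only for strong pigment formers, and a dark plate with a pale control is direct evidence of that ability. My report will name the medium, dose and day, and describe the order as a ranking under those culture conditions. I can start scoring this afternoon.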